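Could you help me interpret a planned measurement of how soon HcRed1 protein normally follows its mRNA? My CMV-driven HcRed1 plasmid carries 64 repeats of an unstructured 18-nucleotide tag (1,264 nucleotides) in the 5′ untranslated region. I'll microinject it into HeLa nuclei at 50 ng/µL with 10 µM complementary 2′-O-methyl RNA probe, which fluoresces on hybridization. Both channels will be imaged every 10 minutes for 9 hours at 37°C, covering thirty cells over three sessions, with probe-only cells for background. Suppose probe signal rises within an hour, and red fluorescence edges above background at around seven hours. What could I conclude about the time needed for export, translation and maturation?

Repeat tagging usually leaves translation workable because the array sits in the 3′ untranslated region, beyond the ribosome's path. Yours lies between the cap and the start codon, where the small ribosomal subunit must scan. It would have to cross 1,264 nucleotides carrying up to 64 very stable 2′-O-methyl duplexes. The tag may be unstructured alone, but with probe bound it is largely double-stranded, and this is how steric-blocking antisense reagents inhibit translation. Even a few bound probes could reduce initiation substantially. The long leader may also lower output by itself, especially if its repeats or linkers contain an AUG.

Could there be too little probe to matter? Assuming a plasmid of roughly 6 kb, you inject about 800 probes per plasmid, enough to fill a dozen transcripts or partly cover many more. The earliest messages should therefore be heavily bound. Later transcription may exhaust the free probe, so the protein you eventually see could come mainly from later, poorly labelled RNA.

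This affects timing because fluorescence only becomes visible once enough mature protein has accumulated. A severalfold fall in synthesis could delay that crossing by hours with no change in export or maturation. HcRed1 maturation will contribute some lag, but a signal barely above background at seven hours, from CMV plasmid delivered directly to the nucleus, fits suppressed translation well. Probe-only cells cannot test this.

You could conclude that tagged RNA appears within an hour and that a little protein is eventually made. The six-hour gap probably overestimates the normal delay and cannot be assigned to export, translation and maturation. Move the array to the 3′ untranslated region, then compare red onset and rate of rise with and without probe, alongside untagged HcRed1. If those agree, the gap is a useful combined delay to detection, although separating its stages needs further measurements.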